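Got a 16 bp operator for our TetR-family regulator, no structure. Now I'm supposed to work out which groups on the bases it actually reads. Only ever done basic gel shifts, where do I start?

Start with your gel shifts, using synthetic operators to find which positions matter, then which groups.

- Measure the parent Kd by titrating protein against labeled duplex kept below the Kd, with about 5 bp flanking each end.
- Swap each base pair. TetR-family dimers usually read palindromes, so changing symmetric positions together takes about eight duplexes.
- At sensitive positions, order analogs: deoxyuridine removes thymine's methyl, 7-deazapurines remove the major-groove N7 acceptor, and inosine removes guanine's minor-groove amino group.

Run the parent alongside each time. A reproducible threefold loss suggests a contact, though altered DNA shape can also weaken binding. If deoxyuridine changes little, compare C:G with 5-methyl-C:G there before dismissing the methyl, since the complex may rearrange to offset its loss. Tighter binding with methylcytosine supports methyl recognition.

To save money, use variants as unlabeled competitors against one labeled probe. If analogs are too expensive, methylation interference surveys all the guanines at once, but needs sequencing gels.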